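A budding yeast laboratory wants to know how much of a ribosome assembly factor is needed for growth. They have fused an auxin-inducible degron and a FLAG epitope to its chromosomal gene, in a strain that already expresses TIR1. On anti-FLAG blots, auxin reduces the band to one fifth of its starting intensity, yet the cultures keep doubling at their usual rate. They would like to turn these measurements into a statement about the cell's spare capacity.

Start with what produces a band. Let P be the amount of factor in the TIR1 parent. Editing the gene can alter transcription, RNA stability or protein turnover, multiplying that amount by an unknown B before any auxin is added. Auxin then leaves a fraction r. The tagged cultures therefore contain BP without auxin and rBP with it.

In the blot's linear range, signal is abundance times a constant k, so the FLAG ratio is

krBP / kBP = r.

B has cancelled. But spare capacity depends on the fraction of the normal amount remaining:

W = rBP / P = B × r.

With r = 0.2, the cells retain 20% of normal if B is one, and 80% if B is four. Repeating the FLAG blot cannot distinguish these cases, because the parent has no epitope. Nor is there a dependable rule for the size or direction of the shift. It has to be measured, which dictates the experiment.

1. Grow the parent and independent tagged isolates, each with and without auxin, in at least three biological replicates. Harvest at the same growth phase.
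2. Quantify the factor with a native-protein antibody or targeted mass spectrometry, normalised for loading. RNA cannot report degron-driven protein loss.
3. Calculate B as untreated tagged over untreated parent, r as treated tagged over untreated tagged, and W as their product. Give uncertainty for each. Depletion from normal is 100 × (1 − W) percent.
4. Confirm that auxin leaves parental abundance and growth alone, and that FLAG gives a similar r.
5. Follow growth in all four conditions over several generations.

If B is near one, the original comparison holds. If B is high and auxin relieves a defect, suspect overexpression. If W is near one, spare capacity remains untested, and stronger depletion or conditional deletion is needed. Normal growth at low W suggests that little factor suffices, but does not show that cells can do without it.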